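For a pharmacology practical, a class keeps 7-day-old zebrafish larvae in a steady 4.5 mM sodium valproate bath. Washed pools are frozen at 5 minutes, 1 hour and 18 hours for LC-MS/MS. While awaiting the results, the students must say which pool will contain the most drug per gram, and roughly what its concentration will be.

**1. Which pool is likely to be highest?**

The 1-hour pool is, at around 100 µM, or a few percent of the bath. Expect about a third as much in each of the others.

**2. What is wrong with choosing the overnight pool?**

That choice presumes a rise to a fixed plateau, equal to bath concentration × uptake constant / elimination constant. In larvae with active livers and kidneys, those constants can shift and pull levels down.

**3. Is a decline certain?**

No, the evidence is mixed. Check by repeating with added 3-hour and 8-hour pools before fitting any curve.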